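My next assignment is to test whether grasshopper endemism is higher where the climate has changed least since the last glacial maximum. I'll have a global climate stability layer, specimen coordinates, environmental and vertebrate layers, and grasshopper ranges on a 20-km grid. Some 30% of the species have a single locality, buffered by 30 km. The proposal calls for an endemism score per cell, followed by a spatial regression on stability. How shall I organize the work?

I need to get the response variable right before fitting anything. The default would be summed 1/A, with A as range area. But a buffer of 2,827 km² then outweighs a 150,000-km² range more than fiftyfold in each cell. With this many buffers, the score can be dominated by small, disconnected peaks. Those might reflect where collectors went, and my regression would treat them all as endemism.

1. I'll compute the sum of 1/(A + c) per cell, provisionally using c = 60,000 km². That reduces the contrast to a little over threefold.

2. I'll repeat this with c = 0, 15,000 and 120,000 km², project all four maps to equal area and outline the highest 10% of land.

3. I'll overlay record density and accepted areas of grasshopper endemism. Few specks at zero would mean keeping 1/A. Specks whose species are missing from well-searched surroundings would call for little or no constant. For specks at collecting sites with nothing sampled nearby, I'll pick a value that fades them and preserves the accepted small centers. I mustn't overshoot, or I'll effectively be relating plain richness to climate.

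4. I'll fix c before looking at the stability layer, so that the answer I hope for can't guide my choice.

5. The constant is only a partial remedy, so I'll estimate the sampling effect that remains. I'll fit a spatially cross-validated random forest predicting log rarity from sampling density, climate, elevation, biogeographic realm and vertebrate rarity. Then I'll predict with density set to its maximum everywhere and note which centers leave the top 10% in that modeled scenario.

6. I'll run the spatial regression on the score chosen in step 3. I'll report the stability effect together with c, show how it changes across the other constants, and base my discussion of particular regions on the centers that persist in step 5.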